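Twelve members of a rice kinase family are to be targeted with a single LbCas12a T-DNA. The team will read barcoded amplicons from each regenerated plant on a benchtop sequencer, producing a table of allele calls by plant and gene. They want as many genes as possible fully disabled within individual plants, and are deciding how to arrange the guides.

If sites were independent, each biallelic with probability p, complete knockouts would occur at p to the twelfth power. Small losses per site therefore become large losses per plant. Compact arrays risk such losses despite Cas12a's self-processing, even with terminal ribozymes and their own strong promoter. So build twelve tandem hammerhead-crRNA-HDV units and give them a dedicated maize ubiquitin cassette, because neither feature suffices alone. At this scale, even the best plants may retain unedited alleles. Reports from different labs conflict, so check the design by counting biallelic sites per plant in your own table.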